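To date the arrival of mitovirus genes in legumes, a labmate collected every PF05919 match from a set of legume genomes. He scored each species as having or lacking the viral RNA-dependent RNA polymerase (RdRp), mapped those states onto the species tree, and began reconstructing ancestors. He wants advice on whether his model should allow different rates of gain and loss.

The presence table needs rebuilding before rates matter. Reverse transcriptase (RT) relatives have contributed to PF05919, so inherited host maturases could score highly and mimic an ancient viral acquisition. He should make a phylogeny of the profile's source sequences and, if known members reveal both RdRp and RT groups, train a profile on each. Only hits with a clearly higher bit score against RdRp should remain candidates, with close calls marked unknown. After validating those and confirming host flanking DNA, he can rescore the species and compare models.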